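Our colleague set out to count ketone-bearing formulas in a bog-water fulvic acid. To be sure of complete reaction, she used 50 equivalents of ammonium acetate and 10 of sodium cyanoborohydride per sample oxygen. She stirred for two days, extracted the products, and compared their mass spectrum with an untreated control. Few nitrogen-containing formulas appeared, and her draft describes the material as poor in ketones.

That conclusion is premature, because excess reagent can suppress labeling. Her dose might give only about half the attainable nitrogen signal. She should repeat at 2/0.4, 10/2 and 50/10 ammonium/hydride equivalents, with replicate reagent-free controls, and select the dose where nitrogen-containing intensity and extracted nitrogen are both greatest. The effect is unexplained and has little testing across materials, so her own series must decide. If she then needs more conversion, she should extend stirring to a week, expecting lower carbon recovery. Even that count will be a lower bound.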